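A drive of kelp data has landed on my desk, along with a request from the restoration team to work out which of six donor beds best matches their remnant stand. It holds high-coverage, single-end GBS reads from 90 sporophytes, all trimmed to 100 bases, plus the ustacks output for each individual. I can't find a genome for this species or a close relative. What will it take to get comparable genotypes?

The merge matters most. With coverage this high, cstacks might finish normally yet leave out most tags the beds have in common. I'll cluster the consensus sequences through ustacks again.

That means writing them all into an artificial FASTQ, with constant high qualities and unique headers identifying the sporophyte. I must set `-m 1`, as these entries are finished loci. Wild kelp may be quite variable, so I'll begin at `-M 2 -N 4`. A cluster stays if 45 or more distinct individuals contribute.

Some survivors may still be alleles of each other. Reads would divide between them, making one heterozygous locus look like two invariant ones. So I'll run all-against-all blastn and save a single representative wherever identity reaches 98%. Bowtie 2 and GATK follow, with a genotype minimum of roughly eight reads.

I can't assume a gain, because the approach rests on a little plant data and older releases. I'll see whether my reference includes almost every shared tag from a comparable cstacks run. I should also ask whether the enzyme was methylation-sensitive, and screen for repeats if it wasn't.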